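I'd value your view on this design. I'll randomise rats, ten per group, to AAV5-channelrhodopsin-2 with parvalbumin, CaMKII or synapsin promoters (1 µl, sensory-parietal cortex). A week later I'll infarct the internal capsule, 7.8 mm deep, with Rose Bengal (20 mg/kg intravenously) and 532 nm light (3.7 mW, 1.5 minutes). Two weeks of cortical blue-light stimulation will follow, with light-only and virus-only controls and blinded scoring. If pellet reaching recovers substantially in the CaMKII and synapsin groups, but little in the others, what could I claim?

Photothrombosis was developed on cortex, where it relies on accessible tissue and a dense vascular bed. The internal capsule is deep, less vascular and strongly scattering, so I first wondered whether you would get a sufficient lesion. Green light will not reach 7.8 mm from the surface, but I take it you are delivering it by fibre. The capsule still has perfused microvessels, and 3.7 mW for 90 seconds, about 0.33 J, is a substantial local dose. A persistent deficit in your controls would show that it worked. Variable sparing of axons could explain the result only if smaller lesions clustered in both recovering groups, which randomisation makes unlikely and histology can check.

The other issue is targeting. Parvalbumin selectivity is best established in Cre driver animals, which rely on the gene's full regulatory context, whereas short AAV promoters can be weaker and less selective. CaMKII constructs favour excitatory neurons without being exclusive. This cannot explain away the benefit over your light-only and virus-only controls, but you need co-staining and evidence of light-evoked activity before interpreting the parvalbumin result strongly.

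You could claim that repeated optogenetic stimulation of sensory-parietal cortex improves reaching after capsular infarction, and that driving a predominantly excitatory population is sufficient. The synapsin result fits, since most neurons it targets are excitatory. With expression confirmed, you could add that parvalbumin-targeted stimulation gave little benefit under this protocol. You would not have shown that excitatory neurons are necessary, or that interneurons play no part in recovery.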